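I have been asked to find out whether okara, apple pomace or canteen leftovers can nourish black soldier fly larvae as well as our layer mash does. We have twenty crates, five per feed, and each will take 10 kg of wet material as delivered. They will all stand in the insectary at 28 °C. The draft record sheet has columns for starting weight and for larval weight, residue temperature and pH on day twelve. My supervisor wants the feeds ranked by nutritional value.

Ten kilos of wet, unsterilised feed is a small compost heap. Microbes may heat one feed within days, while another warms only once the larvae are large. My crates could be over 20 °C apart midway and still agree on day twelve, so this sheet could have me calling an overheated feed a poor one. Mild warming could also flatter a feed.

The change that matters most is to probe the core of every crate at least daily, starting at setup. I cannot recover those readings later. On the same round I will take pH and edge temperature, and note where the larvae are, since they may leave a hot centre.

I will also weigh a sample daily and calculate growth in percent per day as 100 × ln(later weight / earlier weight) / days elapsed. At harvest I will count survivors.

Then I will plot temperature, pH and growth together, compare the height, timing and length of the peaks, and see whether growth slowed during or after them. I will test the diet-by-time interaction with crates as the repeatedly measured units. Published lethal limits refer to ambient temperature, so I will compare time above several core thresholds, say 37, 40 and 44 °C.

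If the curves stay close throughout, heat is little threat to the ranking. If they separate, I must report each result as the combined effect of the feed and the conditions it generated. A temperature covariate will not reliably untangle them if only one feed runs hot.

How much weight heat actually costs is not established, and a hot feed might also be indigestible. To find out, I would repeat each diet with and without cooling at the same ration, moisture and density, confirming that the cooled curves match. A narrower weight gap would implicate heat.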